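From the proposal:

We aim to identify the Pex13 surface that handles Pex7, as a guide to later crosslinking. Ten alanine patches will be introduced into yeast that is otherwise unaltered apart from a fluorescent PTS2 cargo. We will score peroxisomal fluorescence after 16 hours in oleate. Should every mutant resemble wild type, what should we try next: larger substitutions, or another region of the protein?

Reviewer's comment:

Both alternatives trust a negative result from a downstream readout. When a small share of normal activity nearly fills that readout, even severe losses leave little trace. Cells stripped of most of their US28 receptor still signal strongly, probably because the remainder almost saturates the pathway.

Pex7 is your abundant component, and yeast can lose about nine tenths of it without visibly impairing import. A patch that disrupts its recycling could thus score as normal, sending you away from the very surface you seek.

Keep the ten mutants and make the carrier scarce. Place a tetracycline-responsive riboswitch before its start codon, begin at 250 µM tetracycline, and verify about tenfold depletion across strains. Wild type must still import; otherwise repress less. Rescore, with a PTS1 cargo to flag general damage. In parallel, look for excess Pex7 in organelle pellets at native expression. Patches exposed by either test should be your first crosslinking candidates.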